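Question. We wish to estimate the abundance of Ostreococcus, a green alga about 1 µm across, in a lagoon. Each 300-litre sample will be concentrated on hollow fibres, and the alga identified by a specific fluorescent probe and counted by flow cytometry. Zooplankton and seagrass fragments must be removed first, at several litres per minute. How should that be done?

Model answer. Confusion with other small algae is the usual fear, but the specific probe deals with it.

More important, the sample is cleaned before a claim is made about all of it. Any target that clings to the equipment goes uncounted, however precise the final measurement. Dye assays of bacterial films show this: ethanol leaves some stain on the film, so repeatable readings can still understate the amount bound.

The flow required here favours a cartridge, which could hold algae as the film holds dye. Its rating promises to stop large objects, but does not guarantee passage to small ones. Any retained cells would make the lagoon's population look too small.

The best guide is the similarly sized Synechococcus. Polymer cartridges rated at 20 µm, including pleated ones, can lose a third to nearly half of those cells, probably within their fibres. A 35 µm pleated polypropylene cartridge recovers about as many as a 5 µm track-etched membrane. Ostreococcus may behave differently, so treat 35 µm as the first candidate. Pump diluted culture through the complete rig at working flow, with replicate runs for cartridge and membrane. Calculate recovery as output concentration times output volume, divided by input concentration times input volume. Accept a cartridge-to-membrane ratio near one, otherwise try a coarser rating, and confirm with 300 litres of lagoon water.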